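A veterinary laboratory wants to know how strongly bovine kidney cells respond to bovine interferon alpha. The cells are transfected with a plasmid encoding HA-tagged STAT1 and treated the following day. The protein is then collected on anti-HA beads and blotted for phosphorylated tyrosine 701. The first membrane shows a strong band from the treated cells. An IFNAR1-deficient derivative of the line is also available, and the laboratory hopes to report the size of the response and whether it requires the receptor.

A phospho-Y701 band collects all the STAT1 phosphorylated at that site, whatever the cause. Interferon is one cause, but overexpression alone can be another, even in cells lacking IFNAR1. The beads cannot remove this background, because the tagged protein itself carries it. A good response may then look small, and unresponsive cells may look competent.

The evidence for this is limited and comes from mouse fibroblasts. In some human lines, tagged STAT1 depends on interferon as expected. The difference is unexplained, so the bovine cells need their own pilot.

1. If your antibodies recognize bovine STAT1, measure the endogenous protein in untransfected cells. This choice does the most to secure a clean result.
2. Include untreated and treated samples of both the parental and deficient lines. Do not assume that any lane will be blank.
3. If the tag is essential, test decreasing plasmid amounts, or use weak stable or inducible expression, aiming for endogenous abundance. Add untransfected and empty-vector controls.
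4. Blot the input lysates for phospho-Y701 and total STAT1, scoring tagged and endogenous protein separately. Endogenous STAT1 in transfected parental cultures can also become phosphorylated, so it is not a clean reference.
5. Divide phospho-Y701 by total STAT1 in each lane, then divide the treated ratio by the untreated ratio. Look for a value well above one in parental cells and near one in deficient cells.
6. Trace any background. A signal that appears with empty vector and disappears without IFNAR1 suggests secreted interferon. One that grows with STAT1 dose and survives receptor loss suggests overexpression. Both may contribute in parental cells.
7. Adopt an expression level at which deficient cells show little signal and parental cells respond clearly. Lowering expression is a sensible but unproven remedy with no known threshold, so let these controls decide whether it has worked.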